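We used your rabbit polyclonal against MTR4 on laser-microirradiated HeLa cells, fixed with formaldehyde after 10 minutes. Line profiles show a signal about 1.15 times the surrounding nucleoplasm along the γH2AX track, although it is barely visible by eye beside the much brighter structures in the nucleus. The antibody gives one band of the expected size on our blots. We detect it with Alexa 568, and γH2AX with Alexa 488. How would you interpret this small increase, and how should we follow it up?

A 1.15-fold increase could be real, modest recruitment, but it is also small enough to come from the γH2AX channel. The bright structures are almost certainly nucleoli, where MTR4 is concentrated, and they can make a real stripe hard to see. A single band is encouraging, although it doesn't establish specificity in fixed cells.

First, stain irradiated cells with the MTR4 primary omitted, keeping both secondaries and the same settings. Any remaining stripe in the 568 channel points to bleed-through or secondary cross-reactivity, which sequential acquisition and highly cross-adsorbed secondaries should fix. Also stain an irradiated coverslip for MTR4 alone, marking the fields so you can find them. A stripe there cannot come from γH2AX staining.

Next, improve the contrast. Expose for the nucleoplasm and let the nucleoli saturate, keeping a shorter exposure for reference. Also pilot 40 nM actinomycin D for 1 hour before irradiation, alongside drug-free and drug-only coverslips. This preferentially inhibits RNA polymerase I and releases MTR4's partner EXOSC10 into the nucleoplasm, making its stripes clearer. MTR4 may differ, so check that it leaves the nucleoli and that background γH2AX stays low. Keep the dose low, since inhibiting polymerase II can impair recruitment.

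To remove soluble protein, try cold CSK buffer with 0.5% Triton X-100 for 3 minutes before fixation. A parallel extraction at room temperature with 0.3 mg/ml RNase A can reduce the RNA-bound and nucleolar signal, though it may also remove RNA-dependent recruitment. Compare 2, 10 and 30 minutes in case you are missing the peak.

For quantification, divide the background-subtracted mean across the whole γH2AX track by that of the flanking nucleoplasm. Exclude nucleoli from both, since clipping one could easily produce a 15% increase. Measure about 30 cells in each of three experiments, with mock tracks in unirradiated nuclei as the baseline. Then check that both the stripe and the nuclear staining fade 48 to 72 hours after MTR4 siRNA, confirming depletion by blot.

If the increase survives these controls, it is reasonable to report it as modest enrichment at damage sites, stating any pretreatment. If it remains borderline, try live imaging of weakly expressed GFP-MTR4 for an antibody-independent answer, or ChIP at nuclease-induced breaks if your question concerns double-strand breaks specifically.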